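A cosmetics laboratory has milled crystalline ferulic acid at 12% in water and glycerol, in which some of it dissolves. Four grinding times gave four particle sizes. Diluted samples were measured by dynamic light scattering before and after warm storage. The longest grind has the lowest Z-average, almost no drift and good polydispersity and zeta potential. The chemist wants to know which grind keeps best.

First examine undiluted, redispersed samples under a microscope, fresh and after ten days at 40 °C, and reject any with needles longer than 2 µm.

The reason follows from curvature. Solubility relative to bulk is exp(2γV/rRT), with interfacial energy γ, molar volume V, radius r, gas constant R and temperature T. Smaller particles therefore dissolve and feed larger crystals, faster when warm. Those few crystals settle or escape sampling, while the remaining nanoparticles keep the readings steady. The longest grind may thus be the most vulnerable. Rank only the needle-free batches.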